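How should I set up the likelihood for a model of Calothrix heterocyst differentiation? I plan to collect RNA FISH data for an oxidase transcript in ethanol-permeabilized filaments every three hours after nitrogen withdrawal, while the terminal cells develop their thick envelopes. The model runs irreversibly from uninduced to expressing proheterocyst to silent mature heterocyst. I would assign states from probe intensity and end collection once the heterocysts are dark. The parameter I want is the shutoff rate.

Change the stopping rule before fitting anything, since it would hide any return of signal. In ethanol-treated Anabaena PCC 7120, heterocysts label for cox2 until about 20 hours, are dark at 24, and label at 48, some looking fully mature. Perhaps older envelopes grow leaky, or perhaps the late positives are younger cells with thick but still unsealed envelopes. Your model would turn a gap like that into permanent shutoff.

Calothrix need not follow the same course, so map it in a uniformly permeabilized pilot lasting at least 48 hours. Assign states from chlorophyll loss and envelope thickness, so that late positives aren't automatically called proheterocysts.

At each time, run target, ribosomal RNA and no-probe samples. If the ribosomal probe lights up vegetative cells but misses heterocysts, enter heterocyst expression as missing in the likelihood. Entering zero would bias your rate. Check any remaining decline by RT-qPCR.

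Collect the longer series first, and fit a shutoff rate only if a decline survives both checks.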